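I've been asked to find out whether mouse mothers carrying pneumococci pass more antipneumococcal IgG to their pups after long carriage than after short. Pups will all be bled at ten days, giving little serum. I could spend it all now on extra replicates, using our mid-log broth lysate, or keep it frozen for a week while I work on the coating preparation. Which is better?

Pup age would normally worry me, but it's the same throughout.

More troubling is that the antibodies are raised against one form of an organism and measured against another. Different forms offer different targets, and repeating a measurement won't restore the ones left out. The pups' IgG comes from mothers exposed to nasal biofilms, so broth cells could understate it in both groups. I might get a very precise, false impression that carriage length makes no difference.

I'll take the week. Carriage-induced IgG binds biofilm lysate more strongly than broth lysate, probably reflecting the proteins made in each state, and I'd suspect the same after transfer to pups. First I'll stain with crystal violet, since only a good biofilm former offers much gain. Then I'll make matched lysates from 24-hour adherent growth and mid-log broth, coating each at 2 µg/mL. At around 1:1,000, a few microlitres of serum will cover both. Every sample, including pups of naive mothers, goes on both before I accept a tie.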